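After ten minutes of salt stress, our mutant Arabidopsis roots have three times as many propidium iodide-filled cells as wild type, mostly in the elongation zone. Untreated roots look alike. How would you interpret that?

My best bet is that the mutant's plasma membranes fail more readily under salt shock. Propidium iodide normally just outlines root cells, so filling means the membrane was breached. Ten minutes favours physical damage over programmed death, and the matching untreated roots argue against a baseline viability problem. It doesn't yet show that the filled cells are dead.

I'd consider three explanations, in this order:

1. The membrane tears more easily, or reseals poorly, as cells lose water and shrink. Sorbitol at matched osmolality should reproduce this (roughly 280 mM for 150 mM NaCl). Arabidopsis syt1 mutants are a precedent for poor membrane integrity under salt.

2. The wall is vulnerable to sodium, which can disturb pectin cross-linking where elongating walls are already stretched thin. Expect damage with salt but little with sorbitol, bulging or bursting, and some rescue with 5 to 10 mM calcium, although calcium also stabilises membranes. This happens in feronia mutants, but typically hours later, as growth resumes.

3. The mutant is more easily injured during handling. Moving salt-treated roots into dye made up in water causes abrupt reswelling, so stain and mount in the treatment solution, with a spacer under the coverslip. If the difference vanishes, mounting was the trigger.

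The quickest next experiment is to compare medium, salt and sorbitol, imaging from the moment of addition with about 10 µg/ml propidium iodide present throughout. Entry during shrinkage favours the first explanation, and entry after bulging favours the second. Score about ten roots per genotype and treatment, blind, on three separate days. Use the fraction of positive cells per root, since cell size or zone length may differ.

To separate transient leaks from death, follow with fluorescein diacetate after a recovery period, as cells that resealed should retain fluorescein. A second allele or complemented line would then tie the effect to your gene.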